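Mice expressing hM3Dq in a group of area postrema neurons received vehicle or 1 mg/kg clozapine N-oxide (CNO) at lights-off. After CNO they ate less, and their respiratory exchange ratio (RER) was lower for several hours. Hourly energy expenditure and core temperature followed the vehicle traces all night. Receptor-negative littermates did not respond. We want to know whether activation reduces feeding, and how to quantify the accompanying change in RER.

RER equals VCO2/VO2, so it reflects the fuel mix whatever the total burned. Low RER with low intake can therefore come from a mouse that simply eats less, or from one pushed towards torpor by strong neuronal activation. The second mouse must also cool and spend less energy, which would call for a lower CNO dose.

Here, temperature and hourly expenditure matched vehicle, so that explanation drops out. Keep the dose, calculate each mouse's CNO-minus-vehicle differences, and compare them with the littermates' differences. Report reduced feeding with an accompanying fall in RER.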